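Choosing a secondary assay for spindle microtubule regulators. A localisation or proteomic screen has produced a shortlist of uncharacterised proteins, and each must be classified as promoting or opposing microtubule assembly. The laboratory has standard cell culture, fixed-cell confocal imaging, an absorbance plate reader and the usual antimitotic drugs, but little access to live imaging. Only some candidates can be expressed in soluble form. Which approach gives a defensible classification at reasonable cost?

I would use siRNA depletion followed by fixed-cell measurement of monopolar asters, then confirm hits with an independent stability or regrowth assay. This works for every candidate regardless of solubility, and monopoles remove much of the motor-driven sliding that makes bipolar spindle length ambiguous.

1. Deplete each candidate with two independent siRNAs for 48 to 72 hours and verify the knockdown. Include a non-targeting control and known regulators, such as ch-TOG for promoting assembly and MCAK or Kif18A for opposing it.
2. Treat with 100 µM monastrol for four hours, fix, and stain for tubulin, a pole marker and DNA. Mount in a non-setting medium without pressure, since flattening distorts asters.
3. Measure aster radius and total polymer intensity blind, in 30 to 50 cells per condition across three experiments. Smaller, dimmer asters after depletion suggest a promoter, while larger, denser ones suggest an opposing factor. Aster asymmetry, with and without 2 nM taxol, can add sensitivity, but use it only to flag hits, since losing either kind of regulator can give asymmetry that taxol rescues. This may not hold in every system, so check how your known regulators behave and take the direction from the other assays.
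4. Test hits by cooling on ice for about 10 minutes to assess stability, or by depolymerising fully and fixing after 30 to 120 seconds of rewarming to assess regrowth. Slower regrowth after depletion suggests a promoter. Include a time zero, since cold-resistant remnants can speed recovery. Handle only a few coverslips at once because timing dominates the noise.
5. Classify a candidate only when both siRNAs and two readouts other than asymmetry agree, and rescue the important ones with an siRNA-resistant construct. Leave the others unclassified, as redundancy or incomplete depletion can hide a role.

For soluble hits, add a turbidity assay at 340 nm and 37°C with about 2 to 3 mg/ml tubulin and 1 mM GTP, using buffer, tag-only, taxol and nocodazole controls. This is the better test of direct action, but bundling and aggregation also scatter light, so confirm by pelleting and microscopy.

The cellular assays support a claim about net assembly. To claim a change in growth rate, save your limited live imaging for EB3 tracking of the best two or three candidates.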